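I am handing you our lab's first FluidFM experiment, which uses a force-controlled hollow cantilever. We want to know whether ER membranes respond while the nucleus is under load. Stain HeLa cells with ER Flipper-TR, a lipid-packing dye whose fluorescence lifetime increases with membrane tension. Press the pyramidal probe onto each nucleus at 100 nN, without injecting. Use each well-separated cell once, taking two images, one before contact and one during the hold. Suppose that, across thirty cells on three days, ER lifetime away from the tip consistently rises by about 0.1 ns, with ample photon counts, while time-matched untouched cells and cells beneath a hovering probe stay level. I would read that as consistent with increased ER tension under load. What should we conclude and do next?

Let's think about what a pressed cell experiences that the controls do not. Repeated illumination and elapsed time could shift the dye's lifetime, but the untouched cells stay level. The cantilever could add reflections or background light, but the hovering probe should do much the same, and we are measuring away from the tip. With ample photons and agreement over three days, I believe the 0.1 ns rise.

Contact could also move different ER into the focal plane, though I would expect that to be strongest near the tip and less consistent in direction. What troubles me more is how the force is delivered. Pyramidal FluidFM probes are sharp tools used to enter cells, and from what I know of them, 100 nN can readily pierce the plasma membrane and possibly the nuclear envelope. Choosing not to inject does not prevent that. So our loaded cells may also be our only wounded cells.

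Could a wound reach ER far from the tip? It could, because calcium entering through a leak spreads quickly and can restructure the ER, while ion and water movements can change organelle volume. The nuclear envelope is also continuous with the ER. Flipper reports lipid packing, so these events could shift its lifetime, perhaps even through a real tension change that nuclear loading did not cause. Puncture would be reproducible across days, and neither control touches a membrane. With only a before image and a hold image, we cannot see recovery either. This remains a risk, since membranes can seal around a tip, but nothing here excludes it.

Does your reading need it excluded, though? You ask whether the ER responds while the nucleus is under load, and you call the result consistent with increased tension. That does not claim that the membranes stay intact, or that force passes directly from nucleus to ER. A pyramid widens behind its point, so it goes on displacing and deforming the nucleus even if the point enters. Puncture therefore bears on how the response arises, which is a later question, and your wording already allows for a dye that senses packing.

Nor do we need to see recovery. Both images are taken before the probe withdraws, and each well-separated cell is used once. Whatever happens as the tip comes out, including the opening of a hole, cannot enter that cell's comparison and is unlikely to affect the next cell's baseline.

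I would conclude that ER lifetime away from the tip rises reproducibly by about 0.1 ns during nuclear indentation, consistent with increased ER tension under load, and report it with the probe shape and force. Let's run the experiment as you describe. Given those results, the next step is a force series with the same probe, controls and image timing, using a fresh cell for each press, to see how the response varies with load.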